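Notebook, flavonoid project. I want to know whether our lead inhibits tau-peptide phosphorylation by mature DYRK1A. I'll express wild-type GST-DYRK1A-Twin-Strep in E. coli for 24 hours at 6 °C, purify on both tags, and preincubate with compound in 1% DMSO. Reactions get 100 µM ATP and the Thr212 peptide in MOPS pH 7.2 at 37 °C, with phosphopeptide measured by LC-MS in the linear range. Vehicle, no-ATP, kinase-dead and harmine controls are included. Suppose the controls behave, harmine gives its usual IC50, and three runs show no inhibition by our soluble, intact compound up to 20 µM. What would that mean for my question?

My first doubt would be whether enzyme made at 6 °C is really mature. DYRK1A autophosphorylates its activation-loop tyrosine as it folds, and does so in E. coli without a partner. Cold could hold that back, so I can't assume that every autophosphorylation site is filled. Would that affect what I am measuring? It would be a real concern if my readout were one of those folding-linked events, since I would need enzyme that starts unmodified and can still carry out the step. But my readout is phosphorylation of a separate peptide, and the controls test that directly. The preparation makes phosphopeptide with ATP, the kinase-dead protein does not, and harmine gives its usual IC50. That is the behaviour I expect of mature DYRK1A.

The lead is soluble and intact, the reaction is in its linear range, and 100 µM ATP would conceal only weak competitive binding. A compound acting solely during folding could escape this assay, but that is a different question. I would record that our lead does not appreciably inhibit tau-peptide phosphorylation by mature DYRK1A at up to 20 µM under these conditions, with no further experiment.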